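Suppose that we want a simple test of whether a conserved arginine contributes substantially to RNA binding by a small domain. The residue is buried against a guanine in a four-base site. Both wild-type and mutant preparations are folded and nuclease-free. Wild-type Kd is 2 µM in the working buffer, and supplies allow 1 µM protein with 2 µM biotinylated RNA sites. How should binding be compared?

RNA degradation, the usual worry, can be set aside because the preparations lack nuclease.

Comparing at one concentration can mislead when the response is already maximal. Strong chemical stress, for instance, hides a delay in cells' assembly of RNA-protein granules, probably by overriding a supporting factor. Likewise, UPF1 can lose one backbone contact yet give a nearly normal pulldown band, probably because many contacts remain and reagents greatly exceed Kd. That finding varies between laboratories and should be checked for tight binders.

This domain has no such reserve. It loses a buried, base-specific contact from a small interface, and only 44% of wild type is bound to begin with. Tenfold weaker affinity would leave about 9%. An ordinary pulldown therefore suits the job. Incubate at the stated concentrations, wash both samples briefly and identically, stain with Coomassie, and compare each band with its input.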